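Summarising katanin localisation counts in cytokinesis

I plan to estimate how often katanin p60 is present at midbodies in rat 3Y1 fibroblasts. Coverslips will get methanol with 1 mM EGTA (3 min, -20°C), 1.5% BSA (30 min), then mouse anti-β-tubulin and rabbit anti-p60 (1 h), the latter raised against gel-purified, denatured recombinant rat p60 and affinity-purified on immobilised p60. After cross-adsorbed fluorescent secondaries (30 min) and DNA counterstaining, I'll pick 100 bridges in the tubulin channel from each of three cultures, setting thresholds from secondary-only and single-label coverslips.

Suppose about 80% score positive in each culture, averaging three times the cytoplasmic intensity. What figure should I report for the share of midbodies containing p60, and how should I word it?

Cold methanol precipitates protein but also extracts some soluble p60, so threefold enrichment describes the fixed cell and may exaggerate the living contrast. It is unlikely to create a midbody signal, and the unfolding it causes should suit an antibody raised against denatured protein. EGTA protects microtubules from calcium, while BSA and the DNA stain should not relocate fixed p60. The controls cover secondary binding and bleed-through.

The dense midbody centre can exclude antibodies, so a negative bridge need not lack p60. Its flanks remain accessible, however, and selection by tubulin avoids favouring p60-positive bridges.

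The primary could also bind another midbody protein, which secondary-only coverslips cannot reveal. To overturn the result, that binding would have to supply much of the threefold signal. Affinity purification and katanin's established association with division microtubules make this the less likely reading, although p60 depletion would be needed to confirm specificity.

Report about 80%, with the three culture values: “Approximately 80% of tubulin-identified bridges in methanol-fixed 3Y1 cells showed midbody p60 immunoreactivity above threshold (100 bridges in each of three cultures), averaging three times the cytoplasmic intensity.”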